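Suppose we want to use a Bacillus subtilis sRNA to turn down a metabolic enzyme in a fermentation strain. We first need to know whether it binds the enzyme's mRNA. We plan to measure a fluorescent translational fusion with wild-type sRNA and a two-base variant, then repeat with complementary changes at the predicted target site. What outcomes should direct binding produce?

Start by counting duplexes. With one site, mutating the sRNA breaks one duplex and compensation restores it, so specificity switches.

Now suppose the same bases pair at sites A and B, and full repression needs both. The sRNA mutation breaks two duplexes. Repairing A leaves the mutant mismatched at B, where wild-type can still bind. We would expect poor rescue and some remaining wild-type repression. Repairing B alone has the same weakness. Only repairing both gives the mutant two matches and wild-type none.

One overexpressed OxyS mutant does need both repairs on E. coli nusG reporters. The two-duplex explanation is unproven, because the second change could instead reverse misfolding caused by the first.

For this untested Bacillus pair, the reasoning tells us what to do if an accumulating mutant fails to rescue. Search the surrounding leader for another match to the mutated segment. If one exists, measure unaltered, A, B and A-plus-B reporters with empty vector and each sRNA. Divide each reporter's empty-vector signal by its signal with sRNA. Accept direct binding if any altered reporter responds only to the mutant while the original responds only to wild-type.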